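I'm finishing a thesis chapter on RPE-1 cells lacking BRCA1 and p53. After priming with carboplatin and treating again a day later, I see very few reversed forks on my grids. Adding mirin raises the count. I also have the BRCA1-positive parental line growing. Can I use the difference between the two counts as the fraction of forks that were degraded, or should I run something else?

That subtraction could count as degraded some forks that would never have reversed. Mirin also makes gaps behind forks less detectable and possibly diverts repriming toward reversal. Diversion is unconfirmed, but check your images for a fall in gaps.

Test degradation directly on fibers using your carboplatin schedule, looking for shortening that mirin prevents. Next, compare reversal in primed and unprimed parental cells, challenged without mirin. Their reversed forks are protected, so a decrease there, together with intact tracts and extra gaps in your knockout, favors reduced formation. Until then, call the count mirin-sensitive.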